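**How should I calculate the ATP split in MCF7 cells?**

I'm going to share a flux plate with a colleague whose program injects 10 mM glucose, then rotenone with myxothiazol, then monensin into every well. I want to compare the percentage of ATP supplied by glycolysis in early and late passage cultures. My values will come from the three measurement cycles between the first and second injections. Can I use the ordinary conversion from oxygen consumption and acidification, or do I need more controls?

**Best answer**

Yes, the ordinary conversion is right for this.

That injection program calls for an extra control when someone uses the readings after monensin to get glycolytic capacity. At that stage, MCF7 cells can appear to have about a sixth of their glucose-supported capacity even with no sugar supplied. Anyone reporting capacity should run identically treated sugar-free wells and show the result with and without their signal.

Your cycles come after glucose and before any drug. The sugar-free signal is measured in a different, drug-treated state, so subtracting it from your rates would push the glycolytic share down for no good reason.

Convert acidification to proton production using your medium's buffering power, remove the contribution from respiratory CO2, and calculate glycolytic ATP production as usual. Get oxidative ATP production from mitochondrial oxygen consumption. Then use this formula:

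Glycolytic share (%) = 100 × glycolytic ATP rate / (glycolytic ATP rate + oxidative ATP rate).

Keep your normal blanks, average the three cycles for each well, and compare the passages on those percentages.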